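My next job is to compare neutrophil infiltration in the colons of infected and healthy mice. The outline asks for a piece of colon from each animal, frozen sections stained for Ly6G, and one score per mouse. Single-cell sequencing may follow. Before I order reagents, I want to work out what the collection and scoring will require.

The marker is my biggest problem. In mice, the distal colonic lining produces its own Ly6G and stains strongly with no infection present. The proximal lining shows little or none. If I score Ly6G alone, I risk calling healthy tissue inflamed, and "a piece of colon" leaves room for dissection position to masquerade as a group difference.

So I need to recognise neutrophils by something else. For sections, that will be neutrophil elastase. After fixing, permeabilising and blocking, I'll leave conjugated elastase and Ly6G antibodies on overnight at 4 °C, then image on the confocal. A row of Ly6G-bright epithelial cells without elastase adds nothing to my count.

Sequencing won't get around this, since distal colonocytes are rich in the RNA too. There I'll assign neutrophils by Csf3r and Cxcr2, and epithelium by Epcam, Krt8 and Krt18.

I'll order the elastase antibody today and rewrite the outline to require a proximal and a distal piece from every mouse, each scored separately as elastase-positive cells per square millimetre.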